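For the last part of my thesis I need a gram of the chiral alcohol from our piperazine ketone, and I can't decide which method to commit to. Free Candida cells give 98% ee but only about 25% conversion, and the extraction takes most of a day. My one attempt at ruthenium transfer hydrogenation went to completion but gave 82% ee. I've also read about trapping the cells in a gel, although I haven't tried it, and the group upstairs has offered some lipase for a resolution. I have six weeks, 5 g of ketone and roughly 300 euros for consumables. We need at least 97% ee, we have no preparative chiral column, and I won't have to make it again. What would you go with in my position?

I would use the ruthenium reduction, then upgrade the ee with the lipase. At 82% ee you already have 91% of the right enantiomer, so you can afford purification losses.

1. In week one, confirm that your catalyst gives the required enantiomer, then reduce 2.5 g of ketone. Extract at about pH 10 and remove ruthenium on silica.
2. In week two, screen the lipases, ideally including CALB, using 20 mg each of alcohol and enzyme with three equivalents of vinyl acetate in dry MTBE at 30 °C. Protect any free piperazine NH first, since it can be acetylated.
3. Scale up in weeks three and four, following ee by analytical chiral HPLC. If the lipase prefers the minor enantiomer, stop when the remaining alcohol passes 98% ee, typically at 10 to 20% conversion. If it prefers the major one, stop near 70%, then isolate and hydrolyse the acetate. Ordinary silica should separate ester from alcohol.

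If the lipases are unselective, recrystallise the alcohol or a salt such as its dibenzoyltartrate, checking the ee of both crystals and liquor. Try this first if your alcohol is already crystalline.

Keep Candida as the fallback, recycling the unreacted ketone over two or three rounds. Gel eases extraction, and with C. parapsilosis, zinc alginate can take sluggish piperazine ketones substantially further than calcium alginate, though it fades sooner on reuse. Your strain may differ, so compare both in week one. Cure cells in 1.3% alginate for 12 hours in 2% zinc or calcium chloride, then wash. Shake 0.3 g beads in 1 mL of 25 mM Tris (pH 7) with 10 mM ketone and 4% isopropanol at 30 °C, checking conversion and ee at 24 hours. A gram would need roughly a litre.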